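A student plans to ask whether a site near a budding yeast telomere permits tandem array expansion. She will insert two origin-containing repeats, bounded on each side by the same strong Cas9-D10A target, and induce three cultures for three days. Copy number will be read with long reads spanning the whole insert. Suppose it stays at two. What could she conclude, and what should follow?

Model answer: One might fear that the assay would miss a small increase, but spanning reads count repeats directly.

The weakness is that a negative result would come from a single, very forceful condition. Where output rises and then falls with drive, too much can look just like too little. Excess diamine linker, for example, can lower the softening point of a polymer network, probably because it closes into rings instead of connecting chains.

Her paired nicks are the potential excess. A two-repeat cassette with the same strong target at both ends can fail to expand where an asymmetric version succeeds. Frequent double breakage is a possible, unconfirmed explanation. She could conclude only that this design failed here, and calling the site resistant might wrongly credit the telomere with a protective effect.

She should rebuild with unequal nicks, retaining one strong target and placing a different, moderate one opposite, at roughly a third to half the solo rate. Strength must be measured at this location, so each guide needs testing alone beside the pair and a no-guide control. A weak partner is also worth including, as it may greatly boost the strong guide despite doing almost nothing itself. Expansion with either pairing would show that the site is permissive.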